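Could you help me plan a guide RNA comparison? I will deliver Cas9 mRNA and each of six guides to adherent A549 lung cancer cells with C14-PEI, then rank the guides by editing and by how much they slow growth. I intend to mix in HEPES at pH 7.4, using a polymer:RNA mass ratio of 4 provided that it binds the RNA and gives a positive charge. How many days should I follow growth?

Settle delivery before timing, because carrier toxicity could obscure your growth differences. At ratio 4, C14-PEI forms micron-sized aggregates despite near-complete encapsulation and a charge around +40 mV. Expression is much brighter than at ratio 8, but viability is lower. Measure diameter and viability at both ratios with a control guide, holding RNA constant. Doubling the polymer restores small, tolerated particles and costs up to about a fifth of editing, whereas mixing at pH 5.4 costs nearly half. Use ratio 8, and follow growth for as long as control wells remain subconfluent.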